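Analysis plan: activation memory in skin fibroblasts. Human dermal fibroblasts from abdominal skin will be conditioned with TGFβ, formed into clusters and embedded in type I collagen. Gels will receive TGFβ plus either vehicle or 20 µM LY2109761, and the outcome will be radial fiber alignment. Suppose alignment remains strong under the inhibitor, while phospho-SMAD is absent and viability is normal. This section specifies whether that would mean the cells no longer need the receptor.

We will lower the dose and test the inhibitor alone before drawing that conclusion. In this system, 20 µM LY2109761 itself induces remodeling through MEK–ERK, even without added TGFβ, whereas 2 µM suppresses TGFβ-induced remodeling. Both doses silence SMAD and preserve viability. The supposed result is therefore expected even from cells whose remodeling can be suppressed by receptor blockade.

The design will be expanded to 20, 6.7, 2.2 and 0.74 µM, each with and without TGFβ. All gels, including vehicle controls, will contain the same DMSO concentration, at most 0.2%. Inhibitor will precede TGFβ by 90 minutes, and alignment will be scored at 72 hours.

Each dose will be contrasted with its vehicle control, without fitting a curve that forces a steady decline. Suppression that vanishes at higher doses will be reported as a rebound. Alignment above vehicle in gels given only inhibitor will be reported as drug stimulation. Our primary estimate of receptor dependence will come from the dose near 2 µM.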